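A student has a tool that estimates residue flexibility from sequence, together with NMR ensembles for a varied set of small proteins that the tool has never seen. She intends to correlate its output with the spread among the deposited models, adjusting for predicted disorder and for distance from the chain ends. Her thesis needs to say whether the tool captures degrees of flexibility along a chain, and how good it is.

**Question 1. Would a positive adjusted correlation settle the matter?**

No. A tool that did nothing except find loops could produce one, because loops in the ordered middle of a chain still tend to vary more than helices and strands. Neither adjustment removes this effect. She must show that the tool does better than ranking predicted coil above strand above helix, a standard that respected predictors can miss. If she keeps her partial correlations, secondary structure belongs among the covariates.

**Question 2. What should she calculate?**

She first removes rigid-body motion by fitting the models over sliding windows of ten residues, giving each residue its mean RMSD across the windows that include it.

She then builds the rival from PSIPRED output, with helix = 1, strand = 2 and coil = 3. Assignments from the solved structures would hand it information her tool lacks. Alternative orderings should be explored only on training proteins.

For each protein, she correlates the RMSD profile with her tool, the rule, a disorder predictor and DynaMine's 1−S². She uses Spearman's ρ, calculated as the Pearson correlation of ranks with ties averaged.

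The verdict comes from the paired differences, d = ρ(tool) − ρ(rule). Alongside the median correlations, she reports median d and a Wilcoxon signed-rank test. Only a significant advantage counts as passing.

**Question 3. How should she interpret the scores?**

She obtains a realistic upper reference by running CABSflex on one experimental model per protein and scoring it likewise. Even structure-based simulation tends to reach only around 0.7, so she reports the shares of proteins attaining 0.6 (very good) and 0.7 (excellent). These guides have a narrow basis and may not suit long or mostly disordered chains, which makes her own run useful.

She examines strongly negative cases for disulfides and bound cofactors. She also plots the methods' per-protein scores against each other, since complementary methods may reward a cross-validated combination.

Passing supports better ranking of local ensemble variability. Because spread also reflects sparse restraints, the size and speed of motions require further evidence, such as relaxation data.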